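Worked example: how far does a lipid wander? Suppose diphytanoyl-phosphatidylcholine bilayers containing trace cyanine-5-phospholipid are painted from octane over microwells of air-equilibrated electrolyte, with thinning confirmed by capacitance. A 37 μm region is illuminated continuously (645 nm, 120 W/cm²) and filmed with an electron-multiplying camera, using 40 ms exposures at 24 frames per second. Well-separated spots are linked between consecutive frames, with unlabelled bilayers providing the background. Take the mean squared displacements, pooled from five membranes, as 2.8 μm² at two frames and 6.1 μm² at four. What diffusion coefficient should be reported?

A lipid in a fluid bilayer performs a two-dimensional random walk, so its mean squared displacement (MSD) grows as 4Dt. A camera, however, records each position averaged over the exposure, with some localisation error.

Here the 40 ms exposure fills almost the whole 41.7 ms frame interval, so could motion blur distort the answer? For free diffusion, at lags of one frame or more,

MSD = 4Dt − (4/3)DT + 4σ²,

where T is the exposure time and σ is the localisation error per axis. Blur and localisation error each contribute a constant that is the same at every lag. Both therefore cancel when we subtract one MSD from the other.

Two frames correspond to 0.0833 s and four to 0.1667 s, giving

D = (6.1 − 2.8) μm² / (4 × 0.0833 s) = 9.9 μm²/s.

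As a check, the line through the two points has an intercept of −0.5 μm². The predicted blur term is −(4/3) × 9.9 × 0.040, or −0.53 μm², so the data are consistent with free diffusion and a small localisation error. This offset also explains why dividing each MSD directly by 4t would give the lower, unequal values of 8.4 and 9.2 μm²/s.

The diffusion coefficient to report is **about 10 μm²/s**, which means that a lipid wanders roughly 6 μm from its starting point in one second.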